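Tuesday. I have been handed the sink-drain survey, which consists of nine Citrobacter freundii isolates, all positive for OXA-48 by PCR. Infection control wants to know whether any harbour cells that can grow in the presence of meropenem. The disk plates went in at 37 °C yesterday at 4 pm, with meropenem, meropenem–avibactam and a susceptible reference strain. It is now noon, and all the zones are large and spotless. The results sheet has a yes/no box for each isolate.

I am tempted to write "no" nine times, but what have I actually seen? Only that nothing became visible in 20 hours. With this enzyme family, survivors can need most of a second day to show. I will write "undetermined", take diameters and photographs now, and put everything back until 8 am tomorrow, which makes 40 hours.

My hesitation is that meropenem degrades in warm agar. Still, refusing to reincubate would hide any slow colonies, whereas decay is something I can check. The reference strain stays in too, and if its zone acquires growth, I start over. If it and the avibactam zones remain empty while colonies emerge around plain meropenem, enzyme-dependent survival is the likelier explanation.

Tomorrow I will hold each plate beside its photograph. Discrete colonies that identify as C. freundii earn a "yes", with the time noted. Anything still spotless gets "screen-negative, 40 hours".

I have little to go on for drain isolates, so I will want population analysis profiles before calling any of them heteroresistant.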